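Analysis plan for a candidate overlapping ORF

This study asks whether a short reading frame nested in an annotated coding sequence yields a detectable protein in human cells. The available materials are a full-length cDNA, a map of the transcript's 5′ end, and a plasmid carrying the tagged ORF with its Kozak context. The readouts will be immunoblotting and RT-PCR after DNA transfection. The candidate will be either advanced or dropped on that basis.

Test the ORF behind its native leader before scoring it as negative. The existing plasmid alone could mislead, because ribosomes can bypass an internal start once it is separated from upstream sequence. The help that sequence provides can exceed the cost of its AUGs.

The primary comparison will include the minimal insert, the complete native leader, and that leader with all upstream AUGs mutated. All will share their 3′ sequences, and protein will be assessed alongside mRNA from the same transfection.

More protein from either long construct at comparable mRNA levels will be read as leader-dependent expression. Any band that is lost when the ORF's start codon is mutated will advance the candidate. If all three constructs are blank, the result will be reported as "not detected," without inferring instability.

Only DNA-transfected cells will determine the ranking, since mRNA delivery can narrow the difference and extracts can reverse it. Cell-free product will serve as a size marker. No fold change is assumed, because the effect is sparsely documented and many small ORFs need no native leader.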